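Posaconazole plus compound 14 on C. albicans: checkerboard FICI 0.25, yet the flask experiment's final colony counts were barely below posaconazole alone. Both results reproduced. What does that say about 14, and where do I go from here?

Most likely, 14 makes posaconazole inhibit growth at a lower concentration without making it lethal. The checkerboard measures inhibition, while the counts measure survivors, so both results can be right. If your flask contained posaconazole well above its MIC, growth was already largely suppressed and 14 had little left to add. That pattern would fit increased azole uptake, reduced efflux or a second hit on sterol synthesis, though it doesn't establish any of them.

Two other explanations deserve a check. A final count can miss early killing followed by regrowth. Alternatively, 14 may be less active in the flask, where the inoculum is often a hundred times higher and the medium, aeration and surfaces may differ.

One time course should separate these. Use the checkerboard medium, ideally MOPS-buffered RPMI at 35 °C, with 10^5 cells/ml. Test posaconazole at its concentration in the best synergistic well and at one and four times its MIC, each with and without 14 at its synergistic concentration. Include solvent and 14-only controls, and count at 0, 4, 8, 24, 48 and 72 hours. Judge killing on the last count, since fluconazole combinations can look strong at 24 hours yet regrow by 72, and the same may hold for posaconazole. Wash samples plated undiluted to limit carryover, and make the posaconazole dilutions in DMSO, because it is easily lost from aqueous intermediates.

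If the combination wins only at low posaconazole, with counts staying near or above the inoculum, you have a fungistatic potentiator. A dip and rebound points to compound loss or adaptation, so try redosing 14 and retest the survivors' MICs. If there is no benefit anywhere, repeat the checkerboard at the flask inoculum and plate directly from the wells. Synergy that disappears suggests an inoculum effect and calls for more 14, while synergy that persists implicates the flask conditions.

A fungistatic potentiator is still worth having if it restores susceptibility, so I'd next try azole-resistant isolates, an efflux-deficient strain and mammalian cytotoxicity. If your project specifically needs killing, test 14 at fourfold higher concentration, solubility permitting, and move it down the list if counts still don't fall.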